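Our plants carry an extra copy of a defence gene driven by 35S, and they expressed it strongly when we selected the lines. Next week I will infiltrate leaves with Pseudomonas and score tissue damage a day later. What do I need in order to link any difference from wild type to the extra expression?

Measure transcript and protein in the infiltrated leaves when you score them, detecting native and transgenic products together. Divide each line's level by that of infected wild type, and claim overexpression only where this ratio clearly exceeds one. Your selection data could be too high or too low, because 35S output may decrease, persist or increase within a day of infiltration. Native gene induction can also erase the transcript advantage. Labs see different outcomes and nobody knows why, so include time-matched mock leaves to learn how your own construct responds.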